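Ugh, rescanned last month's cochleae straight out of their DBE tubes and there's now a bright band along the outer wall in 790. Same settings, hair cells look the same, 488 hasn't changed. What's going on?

My best bet is stria vascularis autofluorescence that developed during storage. After a week or two in DBE, the stria can start glowing at 790, and often 647, enough to outshine real labelling even while your dyes hold up. The mechanism is unknown.

Check whether the band follows the stria, then scan an equally old cochlea with no 790 dye. If that glows too, it's endogenous. In albinos, where this storage effect isn't established, also suspect residual blood. If only stained samples glow, suspect redistributed dye.

Fresh DBE is worth trying but may not reverse it. Mask the band for hair cell counts, and use your original scans for intensities, since subtracting neighbouring background won't remove it. Next time, clear in batches and image within a week, or clear in ethyl cinnamate, which keeps background stable for several weeks but leaves more strial pigment.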